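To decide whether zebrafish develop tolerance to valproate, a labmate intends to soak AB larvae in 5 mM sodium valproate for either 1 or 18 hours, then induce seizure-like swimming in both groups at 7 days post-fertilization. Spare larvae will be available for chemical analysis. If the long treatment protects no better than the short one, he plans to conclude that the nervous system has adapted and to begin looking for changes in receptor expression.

That conclusion requires the overnight group to contain at least as much drug. Yet in AB larvae treated this way, whole-body valproate is just a few percent of the bath at 1 hour and roughly two-thirds lower at 18. He could mistake reduced exposure for tolerance.

Since laboratories' findings disagree, he needs his own figures. He should quantify valproate by mass spectrometry in three washed pools of six larvae per duration, alongside the behavior. Drug-only controls are needed because overnight valproate also suppresses ordinary swimming. If levels fall, he should postpone the receptor work and compare protection at matched internal levels.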